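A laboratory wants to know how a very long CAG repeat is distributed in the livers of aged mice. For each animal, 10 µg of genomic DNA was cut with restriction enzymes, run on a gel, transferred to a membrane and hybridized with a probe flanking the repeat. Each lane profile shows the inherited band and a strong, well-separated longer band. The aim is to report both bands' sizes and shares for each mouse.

A band representing m molecules has a relative sampling error near 1/√m. After PCR, m is effectively Nef, the input copies times the fraction amplifying times the band's share. If e is small, minor peaks can wander, and each animal needs independent reactions.

Here the DNA was probed without amplification. Ten micrograms supplies over a million genomes, so even a 10% band has a sampling error of only about 0.3%. Proceed with the existing lanes: size both bands against the ladder, subtract background, and divide each unsaturated band's signal by their sum.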